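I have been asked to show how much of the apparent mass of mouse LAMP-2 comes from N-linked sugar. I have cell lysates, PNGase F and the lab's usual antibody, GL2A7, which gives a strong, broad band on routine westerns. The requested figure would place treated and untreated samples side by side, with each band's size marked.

The clone is what catches my eye. With GL2A7, I should expect an empty lane after PNGase F, even if the polypeptide is intact, leaving me no size to mark. To see the drop to roughly 40-50 kDa, I need an antibody proven on deglycosylated LAMP-2, perhaps one against the appropriate isoform's cytoplasmic tail. Reports of the loss are inconsistent, so I will test both antibodies on matched mock and digested samples. A lower band seen only by the second antibody would confirm that GL2A7 has stopped binding.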